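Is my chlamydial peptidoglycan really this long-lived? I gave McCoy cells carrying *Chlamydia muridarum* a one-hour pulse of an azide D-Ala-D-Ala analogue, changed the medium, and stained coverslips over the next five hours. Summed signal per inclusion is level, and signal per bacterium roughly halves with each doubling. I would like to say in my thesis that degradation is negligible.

You cannot tell yet. Probe retained after washing can replace label as fast as it is lost, producing exactly that pattern, even with excess unlabeled D-Ala-D-Ala present.

Repeat the chase with a reversible inhibitor, such as 125 µM MP265, after verifying that it prevents labeling in your species. Compare inclusion totals against vehicle, sampling closely through the first hour. Then wash out the drug and fix 30 and 60 minutes later, adding no probe. Signal that disappears and returns indicates turnover masked by relabeling. Claim slow degradation only if label survives the verified block.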